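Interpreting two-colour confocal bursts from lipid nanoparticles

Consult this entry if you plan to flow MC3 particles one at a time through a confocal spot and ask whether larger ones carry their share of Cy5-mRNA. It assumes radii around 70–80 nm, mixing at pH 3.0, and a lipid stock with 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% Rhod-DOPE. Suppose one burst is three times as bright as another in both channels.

Read the rhodamine burst as particle volume, and take its cube root for relative radius. In this formulation, premixed Rhod-DOPE and Cy5-mRNA both scale roughly as r³, so a ratio that stays level with size is normal.

Given equal illumination and transit time, the brighter particle has three times the volume, 1.44 times the radius and the same mRNA concentration. Reading rhodamine as surface would give 1.73 times the radius and 5.2 times the volume. The particle would seem about 40% underloaded, prompting needless reformulation.

Paths through a confocal spot also brighten or dim both channels together, so confine the stream to an evenly illuminated region before sizing. Correct for bleed-through, set aside bursts with very little Cy5, and check that log rhodamine against log Cy5 has a slope near 1.

Where surface area is required, put 0.35 mol% Atto-488-DMPE-PEG in place of the same amount of ordinary DMPE-PEG. For loading, use Cy5/rhodamine and score these two particles as equally packed.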